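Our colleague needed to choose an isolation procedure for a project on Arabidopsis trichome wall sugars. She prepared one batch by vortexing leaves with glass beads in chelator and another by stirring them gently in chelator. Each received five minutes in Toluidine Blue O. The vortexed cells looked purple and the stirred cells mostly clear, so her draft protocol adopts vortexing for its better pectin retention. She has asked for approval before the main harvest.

Approval should wait until the stirred batch has had an hour in the dye. This contrast is expected after five minutes, and it says little about retention. Vortexing probably opens routes for dye through the wall, whereas gentle handling leaves the wall slow to penetrate. That explanation has not been proved, but both kinds of preparation normally become pinkish purple given an hour.

She should wash each batch into phosphate-buffered saline, combine 20 µL with 20 µL of 0.02% (w/v) stain, and incubate away from light. Reading separate aliquots after 5, 30, 60 and 120 minutes will show when neither batch is gaining positives. That is the time at which to compare them. Ruthenium Red offers a useful cross-check because it colors both preparations evenly.

If the stirred cells catch up, her stated reason for choosing beads disappears. Equal color would still not rule out partial extraction, since both batches met chelator. For a project on wall sugars, she should settle any remaining question about retention by measuring pectin chemically.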